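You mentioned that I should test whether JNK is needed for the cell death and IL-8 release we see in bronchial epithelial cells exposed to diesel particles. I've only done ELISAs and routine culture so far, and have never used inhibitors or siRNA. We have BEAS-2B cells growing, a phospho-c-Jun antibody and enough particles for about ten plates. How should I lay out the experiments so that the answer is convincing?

Block JNK in two independent ways, with an inhibitor and siRNA, and show that each lowers phospho-c-Jun. Start with JNK-IN-8, which is much more selective than SP600125.

Use two plates to find a particle dose giving clear IL-8 release and moderate death (try 10 to 100 µg/mL) and to blot phospho-c-Jun at 0.5, 1, 2 and 4 hours. On a third, find the lowest inhibitor dose that blocks that signal, trying 0.3, 1 and 3 µM added three hours beforehand.

Spend three plates on independent repeats comparing medium and particles, each with and without inhibitor, keeping DMSO at 0.1%. Measure IL-8 and LDH release at 24 hours.

Use three more for siRNA, leaving one spare. Transfect 10 to 20 nM siRNA against JNK1 and JNK2 together, alongside a non-targeting control, and expose 48 to 72 hours later. Practise without particles until a total JNK blot shows at least 70% knockdown.

Diesel particles can bind IL-8 and distort LDH readings, so spin supernatants and include cell-free particle wells, some spiked with IL-8 or cell lysate.

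If both approaches reduce death and IL-8, you have a convincing case. If phospho-c-Jun disappears but either response persists, JNK is probably dispensable for it, and I'd try p38 or NF-κB next.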